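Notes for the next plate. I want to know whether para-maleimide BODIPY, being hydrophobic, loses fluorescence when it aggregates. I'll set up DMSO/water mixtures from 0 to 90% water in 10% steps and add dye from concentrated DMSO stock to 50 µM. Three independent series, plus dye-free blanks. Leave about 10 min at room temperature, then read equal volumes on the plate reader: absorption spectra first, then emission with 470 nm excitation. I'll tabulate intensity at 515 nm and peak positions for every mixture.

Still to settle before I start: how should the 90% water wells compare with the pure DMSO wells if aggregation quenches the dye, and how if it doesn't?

I expect this dye to be dissolved in DMSO, while 50 µM in 90% water is likely to exceed its solubility. Water also changes polarity, so could dissolved dye dim enough to fool me? BODIPY emission is usually fairly insensitive to solvent, shifting only a few nanometres. Electron transfer to the maleimide could add some sensitivity, but it is inefficient from the para position, and DMSO is already very polar. I would expect a modest, gradual change, well short of a roughly tenfold collapse.

I also wonder about inner filtering, since peak absorbance could be roughly 1 to 2 in a well. That will distort intensities and reabsorb some 515 nm emission. However, every well contains the same amount of dye, and aggregation usually flattens the absorption band, so this is unlikely to manufacture strong quenching. It does make the fold change approximate. Settling or sticking to the plate could remove dye, but near-total loss in ten minutes is unlikely and would show in the absorption spectra.

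If aggregation quenches the dye, I expect the 90% water wells to be far dimmer than the DMSO wells, with intensity holding up at low water fractions and then falling steeply. Absorption should broaden, weaken or shift over the same range, perhaps with a scattering baseline, while residual emission may stay near 515 nm from remaining monomer. If it doesn't quench, the wells should stay comparably bright, or show strong shifted emission if the aggregates themselves fluoresce. I expect quenching, and I would run the plate as planned.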